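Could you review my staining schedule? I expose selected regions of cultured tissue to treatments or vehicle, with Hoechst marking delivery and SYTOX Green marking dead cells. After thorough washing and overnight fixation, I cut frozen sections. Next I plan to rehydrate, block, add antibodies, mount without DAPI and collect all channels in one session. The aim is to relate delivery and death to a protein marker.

Add an imaging session ahead of rehydration. Both dyes can survive your processing in their original locations and then spread to all nuclei when liquid reaches the section. Residual dye entering permeable, fixed cells is the likely explanation. Your single session could exaggerate both the delivery area and cell death, even without DAPI.

Bring the slides to room temperature in a sealed container with desiccant, and air-dry them away from light. With the sections bare and dry, capture Hoechst, SYTOX Green and the tissue boundary. Make sure the delivery regions are visible before starting your antibody protocol.

Afterward, overlay the antibody image on the dry one using structural landmarks rather than the marker. Read delivery and death only from the dry image. Compare marker-positive area per tissue area in treated and vehicle strips of matching width and depth. For any slide already in buffer, an adjacent dry section can supply the map.

This behavior has only been described qualitatively in tumor slices. Photograph one spare section dry and again wet to see how your tissue behaves.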